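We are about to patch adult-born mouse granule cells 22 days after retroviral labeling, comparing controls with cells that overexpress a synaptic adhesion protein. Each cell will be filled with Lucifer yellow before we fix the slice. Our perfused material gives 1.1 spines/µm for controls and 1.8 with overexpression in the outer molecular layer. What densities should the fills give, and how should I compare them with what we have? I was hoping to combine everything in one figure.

Expect roughly 0.6 spines/µm in controls and 1.0 with overexpression, and give each preparation its own panel. Bright dye and the spine growth seen in CA1 slices might suggest an increase, but that growth occurs in unpatched neurons of another kind. Cells as young as yours can come out about 45% lower. Their new spines may retract, although the responsible step is unknown.

First, verify the baseline. Your perfused cells should also be 22 days old, and the filled segments should come from the outer molecular layer.

Second, multiply each baseline by 0.56, which is how I got those predictions. Treat this as a provisional figure for young granule cells. Anything from 0.4 to 0.75 would be unsurprising, and you should allow more if you cut in something other than ice-cold choline solution.

Third, obtain your own factor. Settle on one interval after slicing, one filling duration and one fixation procedure, collect pilot cells, and divide their mean density by the matching perfused mean.

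Fourth, image labeled cells that you did not patch in those same slices. If they fall below the perfused cells, look to slice preparation or fixation. If filled cells fall further, patching or filling is contributing.

Fifth, and most important for your conclusion, compare overexpression with control only within a preparation. A filled overexpressing cell at 1.0 looks just like a perfused control at 1.1, so pooling could bury your effect. Both groups appear to drop proportionally, so see whether the filled ratio stays near your present 1.6. Power the experiment for a difference of about 0.4 spines/µm, down from 0.7.

Finally, assess detection separately by using the same marker at similar brightness in both groups. Weak labeling can hide spines, but if bright cells still give low counts, turn your attention to the preparation.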